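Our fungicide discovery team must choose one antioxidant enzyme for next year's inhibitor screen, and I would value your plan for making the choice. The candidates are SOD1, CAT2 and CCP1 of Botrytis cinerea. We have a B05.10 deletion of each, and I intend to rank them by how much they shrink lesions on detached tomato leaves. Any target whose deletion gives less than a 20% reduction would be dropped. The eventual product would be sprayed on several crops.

Add attached bean, Nicotiana benthamiana and Arabidopsis leaves before you apply any cutoff. B05.10 detoxification mutants lose little or no virulence on detached tomato, so your rule could eliminate SOD1, whose loss is much more damaging on those three hosts. Peroxide plates are no substitute, since cat2 is sensitive in culture yet unaffected on all four hosts, and ccp1 is weakly affected at most.

Inoculate the three deletions and their parent on the four hosts simultaneously, using ungerminated conidia at 100,000/mL. Allow three runs, five plants per host and at least three inoculations per plant and strain. Measure lesions at 60 hours and fit a strain × host interaction, accounting for run and plant.

For each host, calculate the percentage reduction as 100 × (1 − mutant mean / parent mean), with a confidence interval. Apply your 20% rule host by host, and drop a target only if it falls short on the attached leaves too. Keep SOD1 as the leading candidate, and commit the screening budget on the attached-leaf ranking.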